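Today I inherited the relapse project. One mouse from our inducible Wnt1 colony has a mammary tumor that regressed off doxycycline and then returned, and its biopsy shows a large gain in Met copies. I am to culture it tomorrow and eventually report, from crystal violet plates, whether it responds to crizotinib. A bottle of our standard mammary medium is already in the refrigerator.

Adding HGF at 250 ng/mL as I plate the digest comes first. Despite amplification, Met may still need its ligand, and serum, EGF and insulin may not fill that gap. Wells that never grew would stain faintly with or without drug, mimicking resistance. I will therefore run vehicle against 500 nM crizotinib for three days in both HGF-containing and plain medium, trusting only comparisons whose controls outgrew a day-zero plate. Since the evidence is sparse and inconsistent between labs, I will also keep one dish HGF-free to check the requirement myself.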